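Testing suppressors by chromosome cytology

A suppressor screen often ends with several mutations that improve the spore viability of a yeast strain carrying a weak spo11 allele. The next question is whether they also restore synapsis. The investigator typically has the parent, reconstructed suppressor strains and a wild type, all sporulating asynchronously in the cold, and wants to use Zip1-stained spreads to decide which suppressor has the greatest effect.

The comparison belongs in cells that are free to leave prophase. Enriching nuclei by deleting NDT80 is hazardous because prolonged arrest can itself act as a suppressor. A severely affected parent may acquire synaptonemal complex in almost every nucleus, probably through extra breaks, leaving no improvement to detect. Because genotypes respond unequally, neither uniform arrest nor a wild-type control corrects this.

Instead, sporulate isogenic NDT80 diploids at one temperature, and locate each strain's peak of Red1 staining and synapsis with a time course. At that peak, examine Zip1 in at least 100 nuclei chosen for the prophase marker Red1, preparing more spreads as necessary. Fewer than two lines is negative, two or more is partial, and lines throughout is full. Calculate (partial + full) / Red1-positive nuclei for frequency, and full / (partial + full) for completeness.

Convincing suppression persists at nearby times and should roughly parallel crossing over. Rescue by arrest is documented for only a narrow set of conditions, so a particular parent's response needs its own separate test.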